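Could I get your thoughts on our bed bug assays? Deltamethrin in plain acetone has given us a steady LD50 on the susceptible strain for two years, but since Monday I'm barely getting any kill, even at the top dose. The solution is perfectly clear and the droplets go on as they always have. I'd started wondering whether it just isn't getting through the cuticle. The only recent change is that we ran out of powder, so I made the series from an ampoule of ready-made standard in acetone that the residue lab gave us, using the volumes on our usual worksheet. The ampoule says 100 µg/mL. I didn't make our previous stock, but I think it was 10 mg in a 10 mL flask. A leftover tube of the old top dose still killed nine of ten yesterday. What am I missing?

Your new series is almost certainly ten times too dilute. A stock of 10 mg in 10 mL is 1,000 µg/mL, whereas the ampoule is 100 µg/mL, so the usual worksheet volumes give a tenth of every intended dose. The old top dose killing nine of ten shows that the bugs are still susceptible and that deltamethrin in acetone gets through the cuticle perfectly well.

Since the old concentration is from memory, confirm it in the preparation record or with whoever made it. Then recalculate the series from 100 µg/mL. If your top dose is at or below that, you can use the standard, provided there is enough. If it is higher, get more powder or a stronger standard. In a pinch, evaporate a measured volume under gentle nitrogen and redissolve it in a tenth as much acetone, though a 1 mL ampoule yields only 100 µL.

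Run the corrected top dose beside the old tube and an acetone control before repeating the full series. If the records show that the old stock really was 100 µg/mL, ask the residue lab to check the ampoule's identity and concentration.

Relabel this week's results with the actual doses so that nobody reads them as resistance, and add a stock concentration box to the worksheet.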